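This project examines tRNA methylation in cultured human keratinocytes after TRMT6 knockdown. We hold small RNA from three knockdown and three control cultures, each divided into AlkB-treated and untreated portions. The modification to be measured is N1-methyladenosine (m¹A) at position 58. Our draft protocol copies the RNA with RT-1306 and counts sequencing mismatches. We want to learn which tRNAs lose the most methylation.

We will use RT-1306 as drafted. Its reputation can mislead when the target is m³C, because performance at m¹A need not transfer, and the M-MuLV derivative ProtoScript II reads through m³C with strong misincorporation. Our target, however, is m¹A, the very modification for which RT-1306 was evolved, so no ranking is being borrowed. At position 58, we will divide non-A calls by coverage, confirm that AlkB lowers this rate, and compare knockdown with control cultures. Differences will be reported as relative changes in methylation.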